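Turnover can erase an effect while nobody is measuring it.

In living cells, the protein PP7 binds an RNA hairpin and leaves within seconds, for reasons not yet known. Widely spaced images miss most binding events, however tight the interaction is in a test tube.

Among cultured blood cells, natural killer cells make less interferon after three days in low oxygen. After a week they outperform controls, probably because dividing controls lose output. The mechanisms differ, but in both the schedule shapes the answer.

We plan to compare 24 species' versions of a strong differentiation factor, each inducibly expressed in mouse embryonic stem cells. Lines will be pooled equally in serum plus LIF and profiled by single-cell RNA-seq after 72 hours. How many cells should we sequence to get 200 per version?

Multiplying 24 by 200 assumes that the mixture survives the wait unchanged, yet unequal turnover steadily removes some members from view.

- Departing proteins correspond to dying responders.
- Dividing controls correspond to lines with weak versions, which take over.
- Missed binding corresponds to active versions with too few cells to test.

Losing one doubling daily leaves an eighth of a line's relative abundance at 72 hours, against half at 24.

Change the harvest before buying more sequencing. Potent factors alter the transcriptome within 12–24 hours, before most of this loss, so collect at about 24 hours. With that growth deficit, budget roughly 10,000 usable cells plus controls, and check the deficit in a pilot.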